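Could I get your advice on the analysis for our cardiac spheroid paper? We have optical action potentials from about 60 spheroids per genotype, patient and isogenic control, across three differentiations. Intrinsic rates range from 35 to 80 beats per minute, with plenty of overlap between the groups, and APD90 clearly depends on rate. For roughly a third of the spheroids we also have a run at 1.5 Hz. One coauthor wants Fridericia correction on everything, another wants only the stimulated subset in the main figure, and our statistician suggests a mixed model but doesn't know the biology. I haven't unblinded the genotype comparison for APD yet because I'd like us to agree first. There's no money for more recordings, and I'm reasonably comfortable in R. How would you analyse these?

I'd go with the mixed model, using all the spontaneous recordings and keeping the paced subset as a secondary analysis. Your overlapping rates let you estimate the rate dependence directly, whereas Fridericia's exponent comes from adult ECGs and may not fit spheroids.

1. Before unblinding, circulate a dated plan fixing the exclusions and primary comparison. Use one mean APD90 and cycle length (CL, in seconds) per spheroid.

2. With lmerTest, fit `log(APD90) ~ genotype + log(CL) + batch + (1 | batch:genotype)`, where batch is a factor for differentiation, assuming the lines ran in parallel. The random term stops 120 spheroids counting as independent replicates.

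3. Check the residuals for curvature, and test a genotype by log(CL) interaction as a secondary analysis. If the slopes differ, report the effect at 45, 60 and 75 beats per minute.

4. Use emmeans with Kenward-Roger degrees of freedom to report the ratio and 95% interval at 60 beats per minute. Expect a wide interval with three differentiations, and show each one's effect.

5. Analyse the paced runs without the rate term, including only those with 1:1 capture. Report the fraction captured per genotype, because 1.5 Hz can selectively lose long-APD spheroids. Agree now that a smaller or absent effect there needn't be a contradiction. Repolarisation differences often shrink at faster rates, and pacing may also pre-empt differences in late diastolic voltage that affect APD, though confirming that would take electrode recordings.

For the main figure, plot APD90 against cycle length with fitted curves, next to the paced data. Put Fridericia in the supplement as a sensitivity analysis.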